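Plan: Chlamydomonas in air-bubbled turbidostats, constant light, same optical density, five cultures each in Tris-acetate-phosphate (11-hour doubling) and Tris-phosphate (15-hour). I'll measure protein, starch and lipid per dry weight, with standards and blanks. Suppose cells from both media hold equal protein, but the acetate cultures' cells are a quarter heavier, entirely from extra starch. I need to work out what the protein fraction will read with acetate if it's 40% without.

Let's draw a cell grown without acetate and give it 100 units of dry mass, of which 40 are protein and 60 are everything else. For the acetate cell, we keep those and add 25 units of starch. We now have the same 40 units of protein in a total of 125.

Could the different doubling times mislead us? Growth rate can affect ribosome content and cell size, so an 11-hour and a 15-hour culture need not generally have the same protein per cell. Here, though, we have stipulated equal protein and assigned all the extra mass to starch, leaving nothing for growth rate to alter in the calculation. It would matter only if we claimed that acetate causes starch storage independently of its effect on growth.

We might also wonder whether scatter could hide or mimic the change. We are looking at a one-fifth relative drop, whereas variation of roughly 5% between cultures would give a standard error of about one percentage point on the difference, with five cultures per group. The scatter would need to be several times larger to trouble us. Matching optical density may give different cell counts, but dividing by measured dry weight takes care of that.

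So we should read 40/125, or 32% protein by dry weight, with acetate. The eight-point fall is entirely dilution by starch, with no loss of protein per cell. As a cross-check, the lipid fraction should also fall to 0.8 of its former value, while the added starch makes up 20% of the new dry weight.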